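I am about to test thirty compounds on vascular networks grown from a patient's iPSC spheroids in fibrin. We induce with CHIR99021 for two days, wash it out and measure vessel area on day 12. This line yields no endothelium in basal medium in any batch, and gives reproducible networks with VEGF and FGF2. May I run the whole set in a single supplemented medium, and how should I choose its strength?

You may. The reason to duplicate such a screen in basal medium is that these cultures can often vascularize unaided, beginning inside the spheroids, and those networks can respond to drugs differently from ones encouraged to sprout. Your line makes no endothelium there. It offers no second network to perturb, and a basal arm could not reveal vessel loss against an already empty control.

Dilute the two factors together from 50 ng/mL VEGF and 20 ng/mL FGF2, and take the lowest level that reliably supports networks across batches. Apply all thirty compounds in that medium on days 2–12, refreshing every three days. Give each plate vehicle wells, and pilot continued CHIR99021 as an inhibitory control.

Express vessel area, branch count and mean branch length relative to vehicle, with hit limits based on vehicle variability. Inspect the images too, because endothelial sheets or rounded cells can contribute area without being vessels. Confirm hits in fresh differentiations, and report them as effects in this line at the supplementation you used.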